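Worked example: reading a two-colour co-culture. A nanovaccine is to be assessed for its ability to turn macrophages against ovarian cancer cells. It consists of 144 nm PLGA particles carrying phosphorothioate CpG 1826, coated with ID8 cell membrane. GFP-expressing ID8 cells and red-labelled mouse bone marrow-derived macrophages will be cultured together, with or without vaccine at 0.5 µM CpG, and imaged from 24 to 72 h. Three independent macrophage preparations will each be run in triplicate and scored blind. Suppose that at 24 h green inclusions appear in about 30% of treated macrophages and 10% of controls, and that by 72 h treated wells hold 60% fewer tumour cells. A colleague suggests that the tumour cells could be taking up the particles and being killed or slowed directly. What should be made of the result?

Let's start with what the microscope records. Green inside a red cell reports GFP-containing material that has been swallowed and not yet quenched or digested. The tumour count reports division minus loss. If macrophages did nothing, could we get both signals? We could if the vaccine killed tumour cells and macrophages merely tidied up.

So we size up our colleague's idea. ID8 cells may well take up some particles, but direct action would need to remove 60% of the population, or cost it about 1.3 doublings. PLGA and membrane fragments are generally well tolerated, and 0.5 µM CpG is an ordinary stimulating dose, at which substantial backbone toxicity is unlikely. Mouse macrophages, meanwhile, take up particles avidly and respond strongly to CpG 1826 through TLR9. Direct slowing alone would also poorly explain tripled inclusions. With no macrophage response, we would expect similar tumour growth in both conditions.

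Could the coating itself supply the green? Only if it came from GFP-expressing cells, and even then membrane isolation removes most soluble GFP, so little should remain.

We should read the result as good evidence that the vaccine turns macrophages against ID8 cells in culture, increasing uptake of tumour material and reducing tumour numbers. Tumour-only wells with and without vaccine are a cheap confirmation, and we expect little difference between them. We shouldn't assign the whole 60% to engulfment of live cells, since activated macrophages can also kill or arrest them through nitric oxide and TNF.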